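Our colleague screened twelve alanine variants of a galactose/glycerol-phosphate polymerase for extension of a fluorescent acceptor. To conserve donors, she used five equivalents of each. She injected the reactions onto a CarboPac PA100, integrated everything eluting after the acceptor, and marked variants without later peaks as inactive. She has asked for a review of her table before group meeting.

Rescore the variants on a 25% polyacrylamide gel before calling any inactive. Galactose pulls a short chain earlier on this column, offsetting the delay from glycerol-phosphate. An acceptor can gain at least five repeats and hardly shift, and five donor equivalents keep products in just that range. Slow or distributive variants are especially easy to miss. Flattening the gradient may not help.

She should first establish that her gel distinguishes short products from starting material, as it may not resolve every repeat. She can make standards through alternating single transfers by mutants with one functional transferase domain, filtering off each enzyme before adding the next.

She should then repeat the reactions with 5 mM of each donor, 50–250 µM acceptor and 25–50 nM enzyme, tuning conditions with a wild-type time course. Raising the enzyme concentration risks chains that start without acceptor. The set needs wild-type and single-donor reactions, plus blanks lacking enzyme or acceptor.

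Each quenched sample gets an equal volume of 2 M sucrose, and each gel gets a lane of unreacted acceptor. She should photograph the fluorescence before staining with Alcian blue and silver. Only the stain is a demonstrated readout, but fluorescence should help catch tiny products and rule out untagged polymer.

A variant counts as active if its ladder or smear requires acceptor and differs from the acceptor and single-transfer controls. Those lanes define the positions, since both tag and charge influence mobility.

Borderline variants can go back on HPLC with just the donor needed next. Galactose should give an earlier peak and glycerol-phosphate a later one, though either proves only one transfer. She could also seek late polymer after a night with a hundredfold donor excess.

This behavior is documented for one polymerase family on this column type. Another repeat or column would need its blind range measured, while fully charged additions do not cancel.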